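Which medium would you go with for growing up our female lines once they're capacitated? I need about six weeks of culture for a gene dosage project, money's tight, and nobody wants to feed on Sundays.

I'd use E8 on Geltrex, starting straight after capacitation. Your main risk over six weeks is erosion of X inactivation, which raises X-linked gene dosage in healthy-looking cultures. Freshly capacitated cells can largely keep XIST that long in E8, though lines may differ. Skip XAF, where XIST can disappear over a similar period despite the continued Wnt inhibition.

Making E8 in-house keeps the cost down. It normally needs daily feeding, so to skip Sundays, use thermostable FGF2, passage early in the week, double-feed late on Saturday and feed early on Monday. The effect of those changes on erosion is unknown, so trial them on each line.

The alternatives depend on what you can spare:

- E8 Flex on vitronectin is easiest and frees the whole weekend, but costs more, and you'd need to check that XIST holds equally well.
- Homemade B8 is cheapest at scale and can be weekend-free, but setting it up rarely pays for one project.
- KSR/FGF2 on inactivated MEFs also tends to preserve XIST, so it's a fallback if a line drifts in E8. Use DMEM/F12 with 20% KSR, glutamine, non-essential amino acids, 0.1 mM 2-mercaptoethanol and 10 ng/ml thermostable FGF2, and deplete feeders before harvesting.

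I'd avoid mTeSR media and GSK3 inhibitors here, as lithium in mTeSR1 and GSK3 inhibition have been linked to XIST loss.

Even E8 cultures erode eventually, so bank straight after capacitation and score XIST clouds and H3K27me3 foci weekly. If they fall below about 80%, return to an early vial. At harvest, confirm that HUWE1 and your normally silenced X-linked genes of interest are still monoallelic by nascent RNA FISH.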